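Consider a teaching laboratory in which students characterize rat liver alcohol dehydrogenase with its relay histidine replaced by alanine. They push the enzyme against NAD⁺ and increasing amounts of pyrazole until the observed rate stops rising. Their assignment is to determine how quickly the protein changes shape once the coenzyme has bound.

This ceiling may reflect proton loss from bound pyrazole, a first-order event that a broken relay can slow and added ligand cannot speed up. The students should record tryptophan quenching with pyrazole, trifluoroethanol and caprate in turn, varying coenzyme and trap and including wild type. A shape change that comes before trapping has identical rate constants in every case, so one unusually slow trap is probably reporting its own chemistry. They should estimate closure by globally fitting the fastest trap's curves, remembering that it too may partly restrict the rate.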